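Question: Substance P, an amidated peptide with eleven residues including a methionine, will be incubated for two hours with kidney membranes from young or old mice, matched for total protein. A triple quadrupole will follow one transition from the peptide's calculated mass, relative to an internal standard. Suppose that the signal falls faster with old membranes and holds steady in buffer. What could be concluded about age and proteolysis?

Model answer: Unequal amounts of membrane would be the usual objection, but protein is matched. The harder problem is that two groups are compared through a label that only some members of the population may carry. If the labelled share differs between groups, their totals seem to differ too. In brain sections, the marker S100B misses many astrocytes in the lateral corpus callosum, so a shift between subtypes can imitate a change in cell number.

Here the label is the precursor mass, which substance P loses if its methionine oxidizes. Should old membranes promote more oxidation, they would be credited with more proteolysis. The result establishes only faster loss of unmodified peptide.

Oxidized full-length molecules are uncleaved, and in some protease incubations they approach half the peptide by two hours. Whether that happens with these membranes needs testing. The steady buffer control cannot settle it, because oxidation may depend on the preparation added. Acquire full scans at the start and finish for both ages, seeking fragments and gains of 16 or 32 Da. Add transitions for any oxidized forms, and calibrate their response with a deliberately oxidized standard. Then sum unmodified and oxidized peptide in every aliquot, and compare ages by the decline of that total.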